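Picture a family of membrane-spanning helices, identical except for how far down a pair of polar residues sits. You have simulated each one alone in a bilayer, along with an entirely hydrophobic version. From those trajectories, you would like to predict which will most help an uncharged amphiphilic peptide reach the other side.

Most people would first ask which helix lets in the most water. That favors intermediate depths, although central residues generally help more, by clearing out lipid tails while remaining dry. So count tail beads as well, within 2.0 nm sideways of the helix and 0.5 nm of the midplane. Subtract each average from the hydrophobic version's, put the largest deficits first, and use water for near ties. Findings differ across laboratories, so test your favorites against the wettest design with free-energy calculations.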